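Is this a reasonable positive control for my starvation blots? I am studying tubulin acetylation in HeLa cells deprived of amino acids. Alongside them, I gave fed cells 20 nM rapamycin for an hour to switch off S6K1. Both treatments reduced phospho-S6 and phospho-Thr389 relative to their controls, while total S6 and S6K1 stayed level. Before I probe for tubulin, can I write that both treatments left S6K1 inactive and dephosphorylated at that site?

Yes, your blots support that sentence.

The comparison between a drug and starvation goes wrong when the drug stops the kinase but pushes its own phosphorylation the other way. PF-4708671 does this. It binds S6K1 directly and lowers phospho-S6 while Thr389 phosphorylation climbs, which may deplete the dephosphorylated form thought to support tubulin acetylation.

You used rapamycin, which acts upstream on mTORC1, the complex that phosphorylates Thr389. Amino acid withdrawal suppresses the same complex, and you have already seen the site lose its phosphate under both conditions. The mismatch is absent, so keep your control.

Quantify as you normally would. Divide phospho-Thr389 by total S6K1 and phospho-S6 by total S6, then express each ratio relative to its matched control across independent repeats. Next, probe the same lysates for acetylated and total α-tubulin and normalize them in the same way. Report whatever that measurement shows, bearing in mind that starvation and rapamycin both affect more than S6K1. You have no reason to carry over the decrease expected with PF-4708671.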